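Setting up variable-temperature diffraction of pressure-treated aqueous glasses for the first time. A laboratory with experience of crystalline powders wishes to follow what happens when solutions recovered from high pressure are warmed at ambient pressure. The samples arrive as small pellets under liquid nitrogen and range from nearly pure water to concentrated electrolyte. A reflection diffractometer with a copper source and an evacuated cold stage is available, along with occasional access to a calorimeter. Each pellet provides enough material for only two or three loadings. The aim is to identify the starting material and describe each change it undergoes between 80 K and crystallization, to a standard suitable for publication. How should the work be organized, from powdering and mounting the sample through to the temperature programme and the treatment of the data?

Use one loading for a stepped survey, a second to resolve and repeat the transitions, and keep the remainder for calorimetry. Practise first on pure high-density amorphous ice, since transfer is the likeliest failure.

- Grind under liquid nitrogen with precooled tools. Press a thin, level layer into a holder at 80 K, transfer under dry nitrogen and evacuate promptly. Record the empty holder too, and check sample height with a standard.
- Scan about 10 to 60° 2θ at 80 K, twice to confirm stability. Pure high-density ice has its halo near 30° and low-density ice near 24°, although salt shifts these. Sharp hexagonal ice peaks may be frost.
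- Warm in 5 K steps with identical 10 to 15 minute scans, using 2 K steps around transitions on the second loading. Above roughly 170 K, use dry nitrogen or helium to limit sublimation.
- Subtract the background, convert to Q, and plot halo position, width and crystalline peak area against temperature. Two halos exchanging intensity suggest coexistence, while a drifting halo suggests relaxation, although overlapping salt-broadened halos can mimic drift. Recool to 80 K to test reversibility.

A salty glass can show a water-like halo shift and exotherm while merely relaxing. Before naming the product low-density ice, run calorimetry on pressure-annealed material to just past the exotherm, anneal and rescan. A separate, lower glass transition in the first scan supports polyamorphism, while the same large one in both suggests relaxation. This may not hold for every salt or preparation, so require agreement with diffraction.

Expect stacking-disordered ice and possibly salt hydrates on crystallization. Assign glass transitions by calorimetry, allowing for higher onsets at its faster heating rates. For publication, calibrate the sample temperature against a known transition and report the full thermal history.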